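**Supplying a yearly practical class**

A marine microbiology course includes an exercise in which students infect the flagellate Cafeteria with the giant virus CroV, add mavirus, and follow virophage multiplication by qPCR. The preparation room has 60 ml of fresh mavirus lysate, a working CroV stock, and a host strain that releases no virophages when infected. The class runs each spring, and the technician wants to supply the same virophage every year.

Store the virophage inside living cells. Free mavirus particles reportedly lose infectivity on freezing, so frozen lysate could give students a strong qPCR signal that never rises.

Filter the lysate twice at 0.22 µm to remove CroV, and add several doses to the host. Allow a week for integration, transferring 1 ml into 20 ml of medium every second day. Assay washed cells by polymerase B qPCR, and choose a culture with 0.1–0.3 copies per host genome. Seed several plates at 0.3 cells per well, screen after a week, and cryopreserve positive clones and unmodified host by a tested protocol. Keep CroV at 4 °C, renewing it every few months.

Before each class, expand a thawed clone and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Filter twice once 90% of cells have died. Amplify this weak harvest once in unmodified host, with virophage at MOI 0.01 or lower and CroV at 0.1. Refrigerate the filtered product and use it within two weeks. Recovery after years is undocumented, so rehearse well before term.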